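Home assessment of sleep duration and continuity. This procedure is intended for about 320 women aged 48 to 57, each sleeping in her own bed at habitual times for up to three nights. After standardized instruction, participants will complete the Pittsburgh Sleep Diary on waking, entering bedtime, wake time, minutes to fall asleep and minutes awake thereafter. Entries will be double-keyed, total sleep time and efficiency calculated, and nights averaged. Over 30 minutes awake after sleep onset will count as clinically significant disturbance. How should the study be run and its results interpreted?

Use the diary to measure perceived sleep, and add an objective recording if the aim is to establish how much time these women spend awake. Diaries alone will probably understate wakefulness, overstate sleep time and efficiency, and place too few women above the 30-minute cutoff.

An awakening generally has to last a few minutes to be remembered, and brief awakenings are common at this age, particularly with hot flashes. As a rough illustration, a woman who recalls one 15-minute awakening but forgets ten lasting two minutes each will be classed as undisturbed despite 35 minutes awake. The error is comparable to the threshold itself. Some women with insomnia will overestimate, but forgetting pushes consistently downward, so neither averaging nights nor enrolling 320 participants removes it. Double-keying corrects only transcription errors.

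Record home polysomnography on the same nights, at least in a random subset, since actigraphy also misses quiet wakefulness. Report each method separately, and label diary values over 30 minutes as self-reported disturbance. A lower value does not rule out fragmented sleep.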